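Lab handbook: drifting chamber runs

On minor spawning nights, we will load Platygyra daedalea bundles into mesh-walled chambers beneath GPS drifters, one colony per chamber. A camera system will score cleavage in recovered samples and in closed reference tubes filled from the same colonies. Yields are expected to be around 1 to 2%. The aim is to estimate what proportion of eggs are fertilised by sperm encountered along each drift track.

Cleavage images carry no information about fatherhood. This species can self-fertilise inside mesh while sealed controls stay blank, so expect that risk on drifters too. Subtracting the tubes could leave a signal made entirely of selfing.

1. Biopsy donors and gravid colonies near the tracks, so that possible parents are represented.
2. Image samples three and six hours after spawning, because selfing may appear late.
3. Isolate early and late embryos at about four cells and rear them for at least 36 hours. Separate them by chamber to preserve maternity.
4. Genotype larvae and adults at about 650 filtered SNPs, which is enough for parentage.
5. Run CERVUS (95% confidence) and COLONY with selfing permitted and mothers as candidate fathers, so that selfed larvae are recognised.
6. Multiply total fertilisation by the outcrossed fraction to obtain the outside contribution.

Is this sure to work? It does reveal selfing among sequenced larvae, whatever makes the tubes miss it. It cannot speak for embryos that died or failed sequencing. Always list the numbers of larvae and mothers, and record ungenotyped runs as upper bounds that may be all selfing.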